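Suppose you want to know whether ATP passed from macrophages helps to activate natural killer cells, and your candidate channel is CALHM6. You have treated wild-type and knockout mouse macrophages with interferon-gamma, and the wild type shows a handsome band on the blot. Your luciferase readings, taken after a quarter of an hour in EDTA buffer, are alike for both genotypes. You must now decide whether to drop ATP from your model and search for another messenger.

Keep ATP in the model for now, because that assay would look negative either way. Briefly removing calcium opens CALHM1, but it draws no detectable ATP release from even abundant CALHM6. The protein probably waits inside the cell until it is recruited to the surface, and your blot says nothing about location.

So stimulate the macrophages and give the ATP time to collect. Take resting cells at equal density in ordinary calcium-containing medium. Add 50 µg/ml poly(I:C) and 100 ng/ml LPS together with 1 mM ARL 67156, which slows ATP breakdown. Controls of each genotype get only the inhibitor. Leave that medium in place for three hours at 37°C, then read it by luciferase, checking LDH for lysis.

Now subtract the knockout's rise over its control from the wild type's rise over its control. That difference, which may be only nanomolar, should guide your decision. The evidence behind these conditions is limited, so run a time course before you accept a negative and go hunting for another messenger.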